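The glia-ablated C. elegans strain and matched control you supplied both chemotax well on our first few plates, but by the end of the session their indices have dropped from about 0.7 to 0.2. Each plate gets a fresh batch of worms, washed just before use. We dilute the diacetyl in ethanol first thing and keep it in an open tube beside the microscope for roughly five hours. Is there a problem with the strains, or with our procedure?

The open tube is the likeliest problem. Both strains start at 0.7 and decline together, so the strains look fine. Diacetyl and ethanol are both volatile, and after five hours you are no longer spotting the dilution you made.

- Make single-use aliquots in tightly capped tubes, keep them on ice, and spot just before closing each plate. The usual amount is 1 µl of a 1:1,000 dilution.
- Escaping vapor could also adapt the waiting worms, even if they are freshly washed. Keep culture and assay plates away from the odorant, and open the stock in a hood.
- Less likely, the bench is warming or the plates are drying. Keep plates lidded at about 20°C, away from the microscope lamp.

To confirm, leave one tube open as usual, but in another room. At the end of the session, test it against a fresh dilution using control worms, with three plates each. If only the fresh dilution gives about 0.7, you have your answer. If both work, vapor exposure was probably responsible. If both fail, check the temperature, the agar, and whether the waiting cultures have run out of food.

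Repeat the comparisons from the later plates, running the two strains side by side, because a weak stimulus could have hidden a real difference.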